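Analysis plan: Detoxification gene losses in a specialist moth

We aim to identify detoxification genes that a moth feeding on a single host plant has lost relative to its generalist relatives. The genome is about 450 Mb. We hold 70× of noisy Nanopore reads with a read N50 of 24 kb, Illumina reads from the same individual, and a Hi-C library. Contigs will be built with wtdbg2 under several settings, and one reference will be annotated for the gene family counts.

The same noisy reads can yield different sets of assembled genes depending on whether wtdbg2 uses ordinary or homopolymer-compressed k-mers, probably because each detects different overlaps. Annotating only the top-scoring run could therefore turn assembly gaps into apparent gene losses. We will proceed as follows.

1. We will assemble with `-x ont -p 0 -k 17` and with `-x ont -p 19 -k 0`, using `-L 15000` unless it leaves too little coverage. We will also run Flye, which may prove best unmerged.

2. We will run BUSCO identically on the drafts and compare gene identifiers, since matching totals can conceal different sets. The number complete only in the weaker wtdbg2 run, divided by the number searched, gives a rough ceiling on the gain. Aligning the drafts will show whether either spans breaks in the other. No run will be discarded before these checks.

3. If the weaker run contributes genes or joins, we will combine the pair in quickmerge, with the more complete draft as query, `-ml 10000`, and `-l` near the other's N50. Some genes may fail to transfer. If it contributes neither, we will skip merging.

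4. We will compare candidates at an equal polishing stage, because consensus errors lower BUSCO scores. The merge must improve completeness and contiguity without appreciable added duplication or an implausible size. A higher N50 alone could reflect false joins. Support for merging is limited, so this comparison governs our choice.

5. The chosen draft will receive three Racon rounds and three Pilon rounds, followed by haplotig purging with cutoffs from our coverage histogram.

6. We will check for missing or duplicated content with Illumina k-mers, scaffold with Hi-C, and correct misjoins from the contact map.

7. After annotation, we will search the other drafts and the raw reads for each apparently absent gene before reporting it as lost.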